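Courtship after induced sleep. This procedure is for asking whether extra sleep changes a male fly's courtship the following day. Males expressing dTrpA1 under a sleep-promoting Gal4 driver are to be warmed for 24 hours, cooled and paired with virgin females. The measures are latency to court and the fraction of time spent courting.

The usual first choice is parental controls alone, but these cannot locate an after-effect. For at least one driver, males in constant darkness lose their post-activation sleep drop, yet still gain sleep, when tsh-Gal80 suppresses cord expression. Courtship needs its own check.

1. Run males with and without tsh-Gal80, each with parents, to test the repressed cells' role.
2. Image GFP to verify suppression.
3. Score baseline-corrected activation and recovery sleep separately, because induction must be comparable.
4. Compare courtship effects. If Gal80 reduces them despite similar induction, report that Gal80-sensitive cells contribute instead of crediting sleep alone.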